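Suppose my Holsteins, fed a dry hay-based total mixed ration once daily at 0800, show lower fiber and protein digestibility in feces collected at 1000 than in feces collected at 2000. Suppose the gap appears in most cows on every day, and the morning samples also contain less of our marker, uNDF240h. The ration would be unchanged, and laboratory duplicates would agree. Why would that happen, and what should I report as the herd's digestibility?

Most people would first add cows or sampling days, hoping the gap would average away. That would only give more precise values for two different hours. Under this feeding routine, fecal marker concentration can follow a daily cycle. The marker and the calculated fiber and protein digestibilities are lowest 0–4 hours after feeding and peak between about 8 and 20 hours, depending on the measure. Your morning samples would fall in the trough, and the evening ones could be near a peak.

The arithmetic is clear. Using dry matter concentrations, digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)]. More fecal nutrient per unit of marker gives a lower answer.

The biological reason is unsettled. Meals and rumination may move digesta unevenly, but the cycle could instead follow circadian gut motility or the milking and resting routine. Do not assume, therefore, that shifting feed delivery would shift the best collection time with it.

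You can cover the cycle without knowing its cause.

1. Collect from each cow at 2-hour intervals through 72 hours, and sample the ration on those days.
2. Mix equal portions into a composite for each cow and each 24-hour period.
3. Measure marker, neutral detergent fiber and crude protein in the ration and composites.
4. Apply the equation, average the days within each cow, and then average the cows.

This tracks the mean across sampling times, although agreement with total fecal collection remains unestablished.

For future work allowing one visit, 1600 is a provisional choice based on limited evidence. Check it in four to six cows by staggering collections over three days to cover every 3-hour slot, then comparing each cow's all-day composite with a separate 1600 pool. Accept it only if the differences are small and run in both directions. For now, report the composite mean as your herd estimate.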